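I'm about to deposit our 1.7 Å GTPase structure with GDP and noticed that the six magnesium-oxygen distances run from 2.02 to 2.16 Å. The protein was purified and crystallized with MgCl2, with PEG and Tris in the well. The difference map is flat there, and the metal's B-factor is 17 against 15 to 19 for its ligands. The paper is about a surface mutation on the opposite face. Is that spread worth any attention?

No, that spread is normal, and you can go ahead and deposit. Octahedral magnesium has oxygen distances of about 2.07 to 2.10 Å, and yours fall on either side by roughly the coordinate error expected at 1.7 Å. Some variation is also real, since phosphate, hydroxyl and water oxygens don't bind identically.

The rest of the evidence agrees. You have six ligands, a flat difference map and a B-factor matching the surrounding atoms, which is just how a fully occupied magnesium should look in a GDP complex prepared with MgCl2. I wouldn't tighten the restraints to make the distances more uniform, and a paper about a mutation on the opposite face needs only to say that the structure contains GDP and magnesium.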